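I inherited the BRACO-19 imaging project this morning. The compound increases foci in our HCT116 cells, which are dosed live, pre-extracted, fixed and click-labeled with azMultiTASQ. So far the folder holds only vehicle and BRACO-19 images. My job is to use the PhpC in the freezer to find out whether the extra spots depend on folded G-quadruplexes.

What would success look like? I want to say fewer spots, but with this preparation PhpC can increase them by itself, modestly in the nucleus and severalfold outside it. The combination could look as crowded as BRACO-19 alone even if PhpC works. What I need to see is a smaller rise above a PhpC-only background.

That means four groups per run: vehicle (V), ligand (L), PhpC (P) and both (PL). I'll give 20 µM PhpC an hour's head start, then add the lowest reliably effective, subtoxic ligand dose for four hours. I'll hold thresholds constant, mask nucleoli and count each compartment separately.

From each run's means I'll calculate R = (PL/P)/(L/V). I need a clear rise in L/V and log R reliably below zero across runs. Extra background alone could lower R, so PL − P must also fall short of L − V, without the counts saturating.

The baseline rise is unexplained and poorly replicated. Reporting P/V will show whether our cells share it.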